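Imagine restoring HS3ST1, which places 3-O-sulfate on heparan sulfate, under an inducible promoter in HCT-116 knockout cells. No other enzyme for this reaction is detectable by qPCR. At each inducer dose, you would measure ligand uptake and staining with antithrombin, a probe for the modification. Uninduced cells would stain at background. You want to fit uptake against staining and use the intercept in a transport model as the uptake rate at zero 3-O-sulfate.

Start with what the horizontal axis represents. Let A be the amount of 3-O-sulfated material that staining reports and R the amount it misses. The total is T = A + R.

Even assuming a straight-line response, uptake must be written as

U = B + aA + rR,

where B is uptake needing no 3-O-sulfate, and a and r are uptake per unit of each pool. At zero staining, the intercept is B + rR. It equals B only if rR is zero.

R is substantial here. HS3ST1-knockout HCT-116 cells stain at background but retain most of their 3-O-sulfated heparan sulfate by mass spectrometry. The value of r, which could be zero, has yet to be pinned down.

To learn which structures your doses change, analyze heparinase digests by liquid chromatography-tandem mass spectrometry against several carbon-13-labeled 3-O-sulfated standards. Include wild-type cells, a recovery standard and a medium blank, and resolve any blank signal first. A remainder that stays constant across doses cannot be separated from B by fitting. Enter the intercept in your model as "uptake without HS3ST1 products."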